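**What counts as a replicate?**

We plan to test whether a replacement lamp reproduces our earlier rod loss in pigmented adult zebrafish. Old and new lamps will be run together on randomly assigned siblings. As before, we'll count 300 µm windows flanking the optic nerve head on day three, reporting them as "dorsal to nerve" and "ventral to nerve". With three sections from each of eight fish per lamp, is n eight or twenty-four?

**Best answer**

Drift between fish stocks might worry people, but randomised siblings remove it. Anchoring samples to a landmark is the other thing to examine, since an off-centre anchor distorts claims about halves. In zebrafish, the ventral position of the nerve can make a mostly ventral rod lesion seem dorsal, so such claims require the arc midpoint.

Your claim, though, concerns reproducing counts at two established locations, and your labels describe those locations accurately. The nerve is the right reference for that job.

Your n is eight per lamp. Average the three sections for each window within each fish, and estimate the difference between lamps, with a confidence interval, for each window. Keep the windows exactly where they were.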